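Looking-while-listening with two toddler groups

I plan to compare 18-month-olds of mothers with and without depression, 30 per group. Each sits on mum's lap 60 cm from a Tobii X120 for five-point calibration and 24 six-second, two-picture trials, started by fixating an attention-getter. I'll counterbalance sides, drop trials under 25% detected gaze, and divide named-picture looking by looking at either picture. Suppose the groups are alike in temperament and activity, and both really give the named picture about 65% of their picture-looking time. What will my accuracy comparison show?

My first thought is about lost gaze, since toddlers wriggle and a 25% threshold admits trials with only 1.5 seconds of data. But the score divides named-picture looking by looking at either picture, so missing samples shrink the top and bottom together unless loss depends on which picture was named. Counterbalancing takes care of poorer tracking on one side. Sparse trials will be noisier, and with the groups alike in temperament and activity I have no good reason to expect more of them in one group.

Then I wonder about calibration. At 60 cm, an error of one or two degrees is about one or two centimetres, small beside two large, well-separated pictures. To turn 65% into 60%, about a sixth of the looking would have to be assigned to the opposite picture. Ordinary calibration error won't do that.

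The lap also puts a second pair of eyes near the tracker. If it recorded mum, her looking could enter the score, and that might differ with depression. However, her eyes will usually be well above and behind the child's, and the tracker is aimed and calibrated on the child. It would take sustained capture, mostly in one group, to create a difference, and that should be obvious in the eye-position display. Having her close her eyes or wear infrared-opaque glasses removes the possibility cheaply.

So I expect both groups to come out near 65%, above chance, with no reliable difference between them, provided I score the post-naming period to which that figure applies. If children vary with a standard deviation of roughly ten percentage points, the difference between two groups of 30 has a standard error of about 2.6 points. A gap of two or three points either way would be unremarkable, and the comparison would correctly reflect their similar accuracy.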